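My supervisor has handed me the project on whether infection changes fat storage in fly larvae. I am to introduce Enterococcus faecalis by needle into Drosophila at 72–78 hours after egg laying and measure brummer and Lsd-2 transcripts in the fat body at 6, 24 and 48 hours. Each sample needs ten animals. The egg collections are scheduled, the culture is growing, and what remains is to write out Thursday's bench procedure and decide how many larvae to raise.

The easy thing would be to stab them right in the bacterial suspension. But a larva is a pressurized tube, and opening it in aqueous liquid regularly lets gut and fat body burst out. I can't rely on a sharper needle or more practice to stop that. I would lose animals and injure the very organ I am measuring. The puncture should happen under mineral oil, where the organs stay inside, with the bacteria applied beforehand.

This is my order of work.

1. I pipette 50 µL of oil onto a pad of about eight parafilm sheets.
2. I rinse the larvae, dip the infection group briefly in bacteria at an OD600 of 10 in PBS, and lift them into the oil. The film they carry will still infect. Sterile-wound and unwounded groups go directly into their own clean pools.
3. I pierce abdominal segment 7 or 8 from the side, using tungsten sharpened to about 1 µm.
4. I hold all three groups in oil on ice for ten minutes, which probably quiets contractions while sealing starts.
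5. I remove any larva with tissue hanging out and put the others on new food.
6. At each harvest, I accept wounded animals only if I can see a melanized clot at the site.

All three groups belong at every harvest, because a sterile wound can move lipid transcripts much as infection does. Immune gene induction won't prove infection either. For that I need bacterial 16S rRNA normalized to a host reference transcript, with uninfected larvae showing the background from gut flora.

I can't yet say how many to raise, since the benefit of oil is a bench observation with no rates attached. A rehearsal, counting protrusions after the ice and survivors a day later, will give me my yield. If protrusions are frequent, I'll look first at oil coverage and then at needle depth.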